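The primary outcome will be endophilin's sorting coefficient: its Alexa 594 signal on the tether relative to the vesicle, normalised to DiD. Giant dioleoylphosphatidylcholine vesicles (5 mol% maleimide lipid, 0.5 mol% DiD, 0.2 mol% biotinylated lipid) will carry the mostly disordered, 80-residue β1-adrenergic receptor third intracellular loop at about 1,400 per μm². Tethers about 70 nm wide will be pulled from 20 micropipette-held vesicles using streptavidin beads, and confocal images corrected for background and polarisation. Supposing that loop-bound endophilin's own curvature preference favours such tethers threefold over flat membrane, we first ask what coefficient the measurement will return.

The loop is more than an anchor, since crowded disordered chains can favour curved membrane and carry their partners along. However, 1,400 per μm² gives each about 700 nm², against a rough footprint of 20–30 nm². At 3–4% coverage, they barely touch. An isolated chain also gains some freedom on a tether, but with a coil radius near 3 nm against a 35 nm tether radius, I would estimate only 10–20% enrichment.

The maleimide lipid is in roughly fiftyfold excess, so leftovers could capture free endophilin cysteines, and the lipid adds some negative charge. Routine thiol quenching prevents capture, while modest charge is present on both tether and vesicle, so neither should greatly alter the ratio.

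DiD can accept energy from Alexa 594, but similar quenching on both surfaces largely cancels. Its own sorting at this radius is slight, and you already correct for polarisation. The sparse biotin lipid engages streptavidin only at the bead, which you can exclude from the measured region.

I expect a coefficient of about 3, perhaps slightly higher, reflecting endophilin's own preference once the tether has equilibrated. Labelled loop without endophilin should give close to 1.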